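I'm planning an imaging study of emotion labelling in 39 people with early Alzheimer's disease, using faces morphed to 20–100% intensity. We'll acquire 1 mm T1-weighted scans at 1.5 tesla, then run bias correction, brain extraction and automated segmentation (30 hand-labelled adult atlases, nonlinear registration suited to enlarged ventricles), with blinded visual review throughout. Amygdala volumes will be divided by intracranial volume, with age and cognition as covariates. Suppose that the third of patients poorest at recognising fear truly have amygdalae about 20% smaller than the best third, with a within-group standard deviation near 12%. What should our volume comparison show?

With 13 people in each outer third, a 20% difference against a 12% standard deviation is an effect size of about 1.7. The question is whether any processing step could erase or distort something that large.

Bias correction removes slowly varying intensity, so it should barely move a local boundary. Registration and label fusion do more, because they pull outlines towards the atlas anatomy and could include some temporal horn or hippocampus in a shrunken amygdala. However, a 20% volume loss is substantial, your registration accommodates enlarged ventricles, and blinded review should catch gross spillover. An error shared by both groups would largely cancel. As a rough estimate, an extra 5–8% of random error would raise the standard deviation to 13–14.5%, leaving power above 90%. Even compressing the difference to 15% would leave roughly 70–80% power. Losing the effect would require overestimating the poorest group by something like 10% more than the best group, which is unlikely with this pipeline.

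Brain extraction should leave the amygdala intact, but its mask shrinks with atrophy. If that mask served as the denominator, it would cancel a few percentage points of the difference. True intracranial volume, measured to the inner skull, avoids this. Adjusting for cognition could also trim the estimate if the poorest recognisers have more advanced disease, although that answers the narrower question of whether the association holds at equal severity.

Your comparison should show clearly smaller normalised amygdala volumes in the poorest third, by close to 20% or a little less. The standard error is about 4.7 percentage points, giving an expected t near 4.2 on 24 degrees of freedom, a 95% confidence interval of roughly 10–30%, and about 98% power before added measurement error or adjustment. The plan is sound as it stands.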